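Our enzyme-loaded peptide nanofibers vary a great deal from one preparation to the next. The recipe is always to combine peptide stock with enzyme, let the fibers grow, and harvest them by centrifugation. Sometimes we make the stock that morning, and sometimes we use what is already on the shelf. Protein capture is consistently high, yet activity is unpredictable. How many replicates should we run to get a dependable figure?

Change the order of addition before adding replicates. Your stocks probably differ in how far they have assembled, and even dry powder can assemble in storage. If loose peptide molecules inhibit your enzyme, fresher material will give worse results, and averaging will only blend different degrees of inhibition. Enzymes can bind to the outside of completed fibers of opposite charge, so they need not be present during growth.

Start with peptide by itself at 2.5–5 mM in a buffer your enzyme tolerates. Give it a short sonication and three days on the bench. Next, remove the residual monomer by centrifuging at approximately 400,000 g for one hour at 4 °C and exchanging the liquid for fresh buffer. Only now should the enzyme go in. Leave it for 16–20 hours at 4 °C, harvest, and express total pellet activity as a fraction of a matched free-enzyme control. Repeat with independent peptide batches.

Evidence beyond RubisCO is thin, so run enzyme alone beside equal doses of newly dissolved peptide and purified fibers. If the newly dissolved peptide is harmless, look elsewhere for the variation.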